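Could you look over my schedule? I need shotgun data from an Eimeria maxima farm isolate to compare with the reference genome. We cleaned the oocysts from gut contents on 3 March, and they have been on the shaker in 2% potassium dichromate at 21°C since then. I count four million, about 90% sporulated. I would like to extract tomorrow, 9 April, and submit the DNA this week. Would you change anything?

Most people would simply wash, bead-beat and extract, and that is right for your sample. Trouble arises with oocysts harvested only days earlier, when leftover host and bacterial DNA can swamp the parasite reads. Weeks in dichromate at room temperature probably let that DNA decay, and your dates show that yours have already had five. Go ahead tomorrow. Rinse away the dichromate, start with three 30-second bursts using 0.5 mm glass beads, and extract. Expect up to about 2 µg, and check the mapped fraction as usual.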